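Polymerase inhibitors and deletions are meant to reveal whether a cell's response requires a virus to copy its genome. With herpes simplex, both abolish a rise in transfer RNA that can actually occur without copying. A shared side effect, reduced viral RNA, is possibly responsible.

Thermal, diffraction and infrared tests are meant to verify that a milled drug has combined with its carrier. All can look satisfactory when much of the drug is gone, since none assays intact content. In both examples, several methods amount to little more than one, because they are vulnerable in the same place.

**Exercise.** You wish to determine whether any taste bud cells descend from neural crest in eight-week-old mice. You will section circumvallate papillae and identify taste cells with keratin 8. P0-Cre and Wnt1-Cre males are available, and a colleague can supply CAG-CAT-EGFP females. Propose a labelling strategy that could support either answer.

**Solution.** Using those females throughout would rest both tests on a single detector, making their errors coincide. The drivers match the two polymerase blocks, while fluorescence, like the powder's signatures, only stands in for the property of interest. A detector failure would favour the answer "none".

There is a precedent in postnatal olfactory epithelium. Under either driver, CAG-CAT-EGFP can mark surrounding cells yet omit receptor neurons, some of which P0-Cre with ROSA26-lacZ detects. Reports conflict, and taste buds may behave differently, so check directly.

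Cross each driver to both reporters and detect them with antibodies. Count a negative only if that reporter recombines at the driver's stage of action and, following germline recombination, labels almost 100% of keratin 8-positive taste cells at eight weeks.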